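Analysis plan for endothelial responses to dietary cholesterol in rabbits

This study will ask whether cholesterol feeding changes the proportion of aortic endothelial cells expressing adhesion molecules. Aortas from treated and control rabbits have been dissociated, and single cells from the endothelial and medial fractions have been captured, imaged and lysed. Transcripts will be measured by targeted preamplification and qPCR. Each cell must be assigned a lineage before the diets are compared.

Lineage assignment will consider the amount of MYH11 relative to medial smooth muscle. An absence requirement could eliminate the target population, because preamplification can reveal traces in every fresh aortic endothelial cell. Support for this is limited and derives from mice, so we will first plot both fractions and retain strict exclusion if background is rare.

If weak signal is widespread, the provisional cutoff will be the average of the candidate and muscle median Ct values, accepted only within a clear gap. CDH5-positive cells will qualify when MYH11 is undetected or its Ct exceeds the cutoff. Overlapping cells will be labelled ambiguous. Thresholds will be checked for each diet, since atherosclerosis can reduce identity markers.

Independent confirmation will use ADGRF5 and ADGRL4 for endothelium and LGR6 and MRGPRF for muscle, subject to verification in rabbit. Cells strongly expressing both sets will be treated as probable doublets. PTPRC detection will exclude a cell unless it also shows widespread background.

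We will report losses per marker and diet, repeat the analysis with cutoffs one and two cycles either side, and flag transcripts that track residual MYH11.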